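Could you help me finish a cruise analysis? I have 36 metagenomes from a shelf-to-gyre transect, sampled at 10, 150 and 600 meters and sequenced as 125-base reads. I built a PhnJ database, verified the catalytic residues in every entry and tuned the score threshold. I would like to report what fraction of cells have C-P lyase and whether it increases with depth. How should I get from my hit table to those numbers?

Before converting that table, run searches for phnI and phnM too. Your residue checks establish that the references are sound, but each read covers only about 40 amino acids and may belong to a different kind of protein. Even with your threshold, phnJ could come out around tenfold above a required partner and rise with depth while that partner falls.

Start by verifying that the three genes occur together in reference genomes. Note the mean copies per carrier, particularly for phnM, which can have extras.

Next, calculate a separate estimate from each gene in every library:

Fraction of cells = (hits ÷ gene length ÷ mean copies per carrier) ÷ S

Here, S is the average of hits ÷ gene length over several universal single-copy genes.

Now put the three estimates side by side. This is the decisive comparison. They should be about equal, allowing for counting noise and the spread among your single-copy genes. Good agreement in phosphate-starved gyre water would not validate the shelf or deep samples, where true carriers may be scarce and background may dominate.

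Then list best-hit lineages for each gene at each depth and region. Distrust any group that supplies many reads to one subunit and none to another, and recompute with groups that all three support.

Follow up surplus reads by tightening the identity threshold, searching a general protein database, checking whether they stack on one stretch of a reference and examining their neighbors on contigs. Look for a correction that closes the gap. Do not presume which gene is wrong, because misassignment is only the probable cause and thin references can produce undercounts.

Finally, fit the depth trend three times and claim an increase only if it is unanimous. Two genes can share the same misleading lineages. If differences survive, show all estimates and tentatively lean toward the lower ones with credible taxonomy. Whatever you find describes genetic capacity, which may go unused.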